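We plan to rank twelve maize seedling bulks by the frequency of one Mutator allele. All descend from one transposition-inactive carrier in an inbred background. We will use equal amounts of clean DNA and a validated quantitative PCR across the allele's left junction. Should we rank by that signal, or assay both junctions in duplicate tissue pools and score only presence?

Reading abundance from amplification can mislead, because different sequences are recovered unequally. Even cloning an even mixture of DNA designs can deplete many, for unknown reasons. In transposon screens, yields vary so widely between junctions that insertions must be called from either end by agreement between independent pools, whatever their counts.

But that bias requires different sequences to be compared. Your bulks all carry the identical junction, with the same repeat and flank. Whatever its efficiency, it applies to every bulk, and cannot rearrange their order.

Go ahead with the left junction alone. Run your ordinary replicates and standard curve, keep the samples within its range, and rank the bulks by estimated copies per amount of DNA. A stronger signal here means a more frequent allele.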